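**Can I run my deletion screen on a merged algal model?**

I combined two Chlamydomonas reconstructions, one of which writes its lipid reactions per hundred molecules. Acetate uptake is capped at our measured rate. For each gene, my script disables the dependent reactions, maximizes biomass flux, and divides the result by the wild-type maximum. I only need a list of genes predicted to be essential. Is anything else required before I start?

**Best answer**

Your objective contains just one flux, biomass, so those lipid coefficients are harmless. Multiplying a reaction's coefficients by a hundred divides its flux by a hundred. With bounds in matching units, attainable growth stays the same.

Scaling causes trouble when an objective sums over fluxes, as in minimizing distance from the wild type. There, notation sets each reaction's weight and can change lethality calls, so you would minimize changes in metabolite turnover instead. Your script has no such sum. Run it as written, and list the genes whose growth ratio is near zero.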